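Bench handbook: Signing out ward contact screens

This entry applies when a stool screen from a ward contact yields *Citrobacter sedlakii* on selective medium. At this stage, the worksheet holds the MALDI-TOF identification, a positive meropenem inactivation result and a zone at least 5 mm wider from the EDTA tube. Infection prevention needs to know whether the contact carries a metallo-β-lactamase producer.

This pattern usually comes from a metallo-β-lactamase (MBL), but a heavy inoculum expressing chromosomal SED-1 may mimic it, possibly because EDTA suppresses cells. That explanation remains unproven.

1. Report provisionally and continue precautions, because enzyme class is unconfirmed.
2. Request carbapenemase PCR with carbapenem and ceftazidime-avibactam MICs, since matching resistance and genotype confirm an MBL.
3. Otherwise, compare imipenem and imipenem-relebactam inactivation beside serine and MBL controls, because relebactam rescue supports a serine enzyme.
4. Require that comparison or sequencing before clearing anyone, since MBL producers can also test susceptible and PCR negative.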